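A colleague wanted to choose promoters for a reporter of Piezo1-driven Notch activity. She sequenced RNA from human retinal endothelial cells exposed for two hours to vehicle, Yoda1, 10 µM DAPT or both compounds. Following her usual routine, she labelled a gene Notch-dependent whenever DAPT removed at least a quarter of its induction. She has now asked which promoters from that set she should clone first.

The gene set needs checking before anything is cloned. DAPT at this concentration can weaken the endothelial calcium response to Yoda1 by something like 30%. A calcium-sensitive gene could pass her cutoff without any dependence on Notch or γ-secretase, and its promoter would give her a calcium reporter under the wrong name. Genes that lose nearly all their induction are better provisional candidates, while those near the cutoff remain unresolved.

She should first measure the effect in retinal cells, since the estimate is tentative and may vary with cell type and dosing schedule. Using her sequencing doses and timing, she should load 2 µM fura-2-AM for one hour, wash for half an hour, and record for one minute before adding Yoda1. She should integrate the baseline-corrected 340/380 ratio across a fixed period extending into the sustained response, then remove the area of the matching Yoda1-free control. One minus the ratio of inhibitor area to vehicle area gives the fraction lost.

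Raising her cutoff by that fraction would not fix the set, because each gene may respond to calcium differently and nonlinearly. She could instead examine induction with Yoda1 diluted to match the calcium signal under DAPT, although this control has not been validated.

Next, she should test vehicle, DAPT and 5 µM GI254023X with and without Yoda1. This ADAM10 inhibitor can prevent Notch1 cleavage with no evident loss of entry. She needs cleaved Notch1 at 30 minutes and candidate transcripts at two hours, alongside the positive controls HES1, HEY1 and DLL4. One shared vehicle reference avoids dividing by nearly blank inhibitor-only bands. NOTCH1 knockdown then addresses the proteases' other substrates. Both added interventions need their own calcium recordings.

She should clone promoters from genes whose induction falls under these interventions while calcium is preserved. Genes affected only by DAPT, despite effective cleavage blockade elsewhere, should be set aside.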